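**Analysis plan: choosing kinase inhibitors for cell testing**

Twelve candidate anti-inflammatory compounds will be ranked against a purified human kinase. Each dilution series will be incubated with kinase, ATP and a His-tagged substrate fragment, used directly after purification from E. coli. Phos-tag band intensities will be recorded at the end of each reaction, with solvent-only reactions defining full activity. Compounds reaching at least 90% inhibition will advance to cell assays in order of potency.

The substrate comes straight from bacteria, and no lane records its starting state. E. coli can phosphorylate a fragment that has no kinase domain. No inhibitor can prevent a shift that already exists, so a fully effective compound could appear partial and miss the cutoff. Evidence on the size of this background is sparse, so we will determine it directly.

Before screening, we will check the stock for a phosphatase-sensitive band specific to Phos-tag gels. If one is found, and the kinase needs no priming phosphate, we will apply untagged alkaline phosphatase until the band plateaus. We will then repurify on Ni-NTA, dialyze into assay buffer without phosphate or EDTA, and measure the residual shift. Repurification is essential because remaining phosphatase would consume the product.

One batch will supply all reactions, and every gel will carry time-zero and no-kinase controls. We will calculate:

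- f = slow/(slow + fast)
- Δf = f(end) − f(zero)
- Percent inhibition = 100 × [1 − Δf(compound)/Δf(solvent)]

Curve fitting and advancement decisions will use only these corrected values.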